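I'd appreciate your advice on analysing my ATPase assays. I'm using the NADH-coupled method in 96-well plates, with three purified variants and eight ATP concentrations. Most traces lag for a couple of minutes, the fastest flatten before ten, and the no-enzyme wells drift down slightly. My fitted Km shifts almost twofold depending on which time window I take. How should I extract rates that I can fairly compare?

Fit the steady-state stretch of each trace, after the lag and before the flattening, using one selection rule for every well. I'd slide a two-minute window along the post-lag data, find where the slope stays within about 10% of its plateau, and fit that whole region. Use longer windows for slow wells, and avoid simply taking the steepest few points, which selects noise.

Subtract the no-enzyme slope at the same ATP concentration over the same interval. Slight drift is normal and usually reflects NADH breakdown. Convert to rates using 6,220 per molar per centimetre at 340 nm and your actual path length, or an NADH standard curve, then divide by enzyme concentration.

The lag is probably the coupling reactions catching up or the plate warming. Prewarm everything and try doubling both pyruvate kinase and lactate dehydrogenase. A shorter lag implicates coupling, and a higher final slope means it was limiting your rates. A lag that survives both changes may reflect ATPase activation or assembly, so compare it between variants.

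The flattening is most likely NADH exhaustion, in which case absorbance will be near that of a well without NADH. If plenty remains, suspect PEP depletion or enzyme instability. Repeat wells with no clear linear stretch using less ATPase, since underestimating the fastest rates lowers both Vmax and apparent Km.

For the next plate, try 0.3 mM NADH, 2 mM PEP, about 20 U/ml of each coupling enzyme and magnesium 2 to 5 mM above ATP. Incubate for five minutes to clear contaminating ADP, start with ATPase and read every 15 seconds. Check that halving the enzyme halves the rate.

Fit each independent run to the Michaelis-Menten equation by nonlinear regression, with ATP spanning roughly 0.2 to 5 times Km. If modest window shifts still move Km more than your replicates differ, rerun before interpreting a twofold difference between variants.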